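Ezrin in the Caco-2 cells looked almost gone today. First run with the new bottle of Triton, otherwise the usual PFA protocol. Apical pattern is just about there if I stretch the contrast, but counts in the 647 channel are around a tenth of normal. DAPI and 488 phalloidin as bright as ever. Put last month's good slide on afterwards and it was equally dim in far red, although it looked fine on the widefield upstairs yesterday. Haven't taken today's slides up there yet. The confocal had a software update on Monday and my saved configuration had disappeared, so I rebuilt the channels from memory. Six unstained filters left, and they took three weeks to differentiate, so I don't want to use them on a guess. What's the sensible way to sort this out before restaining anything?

This is almost certainly the confocal's far-red channel, most likely the rebuilt configuration. Last month's slide never saw the new Triton, yet it is equally dim, so leave the six filters alone.

Take both slides upstairs and image them at identical settings. If they look comparable, the staining is fine. Then use the old slide to sort out the confocal:

- Open a good raw image from before the update and use the reuse or apply settings function, or copy the values from its metadata.
- Check that you have the 633 or 640 nm laser, a matching dichroic and an emission window of roughly 650 to 720 nm.
- Compare laser power, detector choice and mode, gain, dwell time and pinhole (about 1 Airy unit).
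- Check bit depth, since 12 rather than 16 bits gives sixteenfold lower counts, although that would normally affect every channel.

If the original settings still give a tenth of the signal, ask the facility to measure red laser output and check the detector, and use the widefield meanwhile. Avoid turning up the laser on today's slides, as they are probably perfectly usable.

Only if today's slides are also clearly weaker upstairs would I test the staining, cutting one filter into pieces to compare Triton bottles. Once the signal is back, export the configuration somewhere off the microscope computer.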